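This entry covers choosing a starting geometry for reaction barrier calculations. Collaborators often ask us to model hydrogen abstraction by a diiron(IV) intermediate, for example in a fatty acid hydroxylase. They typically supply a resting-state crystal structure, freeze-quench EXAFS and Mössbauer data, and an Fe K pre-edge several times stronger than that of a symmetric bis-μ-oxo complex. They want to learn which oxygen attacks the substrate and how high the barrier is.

Pre-edge intensity reflects 3d–4p mixing, which short, uneven, covalent Fe–O bonds promote whether they are bridging or terminal. Distortion alone can make a closed core about four times as intense in calculations, rivaling an open one. Starting from a terminal oxo because the peak is large therefore risks computing a barrier for a group that is absent.

1. Record only that at least one iron is strongly noncentrosymmetric. Even a reference matched in spin and coordination number does not control for bridge distortion.

2. Prepare open, symmetric closed and distorted closed geometries in the protein. Vary terminal protonation and hydrogen bonding, because each affects intensity.

3. Screen their Fe–Fe distances against EXAFS. This is the first deciding test, because closed cores stay around 2.8–3.0 Å while open cores reach about 3.2 Å or beyond.

4. Simulate their Mössbauer spectra. This is the second deciding test, because the intensifying distortion makes the irons very different. Use both calculated isomer shifts, reliable to about 0.1 mm/s, with the observed quadrupole splitting, which is safer than a calculated one. A single narrow doublet disfavors the distorted closed geometry, whereas two doublets can come from either topology.

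5. Check pre-edge shape, area, kΣf, and mean energy, Σ(fE)/Σf, using oscillator strengths f and transition energies E. Calibrate k and the energy shift on identically treated known complexes, and allow at least 10% area error. Agreement here cannot replace steps 3 and 4.

6. Begin the transition-state search once a single candidate passes every check. If several survive, report conditional barriers for each, because the attacking oxygen may differ.

Recalculate these guide values for each ligand set and spin state. The fourfold enhancement is known from just one computed model, so it demonstrates ambiguity without showing that such cores are frequent.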